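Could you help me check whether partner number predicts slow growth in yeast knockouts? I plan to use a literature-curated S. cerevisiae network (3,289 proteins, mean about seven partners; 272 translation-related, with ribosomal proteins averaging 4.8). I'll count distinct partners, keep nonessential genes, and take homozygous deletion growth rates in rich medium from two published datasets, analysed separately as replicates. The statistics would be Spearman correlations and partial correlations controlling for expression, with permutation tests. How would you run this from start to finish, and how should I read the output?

Your plan will answer the question, and I would run it in this order.

1. Convert identifiers to systematic ORF names, remove self-interactions and duplicate pairs, and count distinct partners in the full network.
2. Keep nonessential genes and join them to each growth dataset and to expression values, recording how many remain. Orient both growth measures so that higher means faster.
3. For each dataset, plot growth against partner number and calculate Spearman's rho, using average ranks for ties.
4. Regress ranked partner number and ranked growth separately on ranked expression, then correlate the residuals to obtain the partial correlation.
5. Run about 10,000 permutations, shuffling growth values for the simple test and growth residuals for the partial test. Report two-sided p-values and bootstrap confidence intervals.

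A negative rho in both datasets means that genes with more partners tend to give slower-growing knockouts. If it persists after adjustment, partner number carries information beyond expression. If it shrinks towards zero, expression accounts for much of the association. Narrow intervals around zero indicate little predictive value, while clear disagreement between datasets means the result has not replicated.

Give the effect size more weight than the p-value. With a couple of thousand genes, a rho of -0.1 would be highly significant while explaining only about 1% of the variation in ranks.

One might wonder whether heavily studied translation proteins could create the correlation, since deleting them often slows growth. They would need unusually many partners as well. Here, translation proteins make up only about 8% of the network, and the ribosomal proteins average 4.8 partners against about seven overall, so these slow growers are not its hubs. Your partial correlation also adjusts for their high expression. You can keep them in and read the results as described.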